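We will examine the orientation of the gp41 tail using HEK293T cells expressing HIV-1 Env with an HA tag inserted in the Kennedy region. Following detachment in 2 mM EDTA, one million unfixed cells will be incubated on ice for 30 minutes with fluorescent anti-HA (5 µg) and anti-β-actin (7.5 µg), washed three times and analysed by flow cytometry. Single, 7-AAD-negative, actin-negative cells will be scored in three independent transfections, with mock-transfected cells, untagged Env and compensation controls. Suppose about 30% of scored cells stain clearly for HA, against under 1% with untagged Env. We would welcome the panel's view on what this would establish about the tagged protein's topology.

I read this fluorescence as anti-HA that reached its epitope and stayed bound through washing. Untagged Env below 1% makes nonspecific binding or Env-induced stickiness a poor explanation.

If the tag were entirely internal, could I still get 30%? My first thought is that anti-actin might bind too weakly to flag leaky cells. But the cells must also exclude 7-AAD, which is roughly a hundredth the mass of IgG and enters damaged cells far more readily. Nearly a third of scored cells would have to admit antibody and then reseal against the dye, which is unlikely after gentle EDTA detachment and handling on ice. Weak actin staining alone would therefore not explain the result.

I also wonder about tagged debris from dead cells sticking to live ones. That could add dim staining or occasional bright events, but it is unlikely to give a clear 30% of single, actin-negative cells, whereas that fraction fits a transfected subpopulation well.

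I would accept this as good evidence that the Kennedy-region tag is exposed outside intact cells on at least some tagged Env molecules, contrary to an exclusively cytoplasmic tail for this construct. The 30% counts cells, so it does not give the fraction of molecules exposed, nor establish the topology of untagged or virion Env.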